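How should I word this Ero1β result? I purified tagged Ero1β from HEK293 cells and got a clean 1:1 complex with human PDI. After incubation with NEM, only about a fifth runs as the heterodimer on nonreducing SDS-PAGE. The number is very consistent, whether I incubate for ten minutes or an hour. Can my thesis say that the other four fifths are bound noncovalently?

No, you can only say that at least a fifth is linked. PDI's resolving cysteine probably escapes NEM while buried, then cuts the intersubunit disulfide when SDS opens the protein. That loss would be just as consistent after an hour of blocking, so your 1:1 complex could be mostly covalent.

Purify the complex with PDI C400A, which lacks that thiol, and treat both versions identically. If the same heterodimer band now dominates, Cys400 is implicated. Give both values and your stoichiometry, noting that the mutant can also accumulate bonds that are normally transient.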